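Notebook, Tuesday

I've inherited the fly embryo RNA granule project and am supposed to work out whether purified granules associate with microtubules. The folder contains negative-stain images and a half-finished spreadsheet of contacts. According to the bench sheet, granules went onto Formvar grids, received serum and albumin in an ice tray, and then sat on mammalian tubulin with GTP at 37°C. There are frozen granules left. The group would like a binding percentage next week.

A contact appears in these pictures whenever a microtubule survives the rinses next to a granule. Either the granule held it or the film did. These grids were only ever blocked cold, and such film can still catch microtubules at 37°C, so I have to regard the spreadsheet as possibly inflated. Counting more images wouldn't separate the two causes.

Could I just warm the grids in buffer first? No, because if warming opens up sites, I need protein present to occupy them. I'll make new grids, keep the cold blocks, and add 15 minutes at 37°C on 10% goat serum, with protease inhibitors at 1:100 to protect granule proteins. Then I'll rinse and start the tubulin.

I don't know how much this matters for granules, since the support is qualitative and comes from another sample type. I'll therefore prepare empty grids with no blocking, cold blocking, and both blocks. I want abundant polymer on the first and almost none on the third, or I'll block warm for longer. My reported percentage will sit beside that for identically treated, granule-sized latex beads.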